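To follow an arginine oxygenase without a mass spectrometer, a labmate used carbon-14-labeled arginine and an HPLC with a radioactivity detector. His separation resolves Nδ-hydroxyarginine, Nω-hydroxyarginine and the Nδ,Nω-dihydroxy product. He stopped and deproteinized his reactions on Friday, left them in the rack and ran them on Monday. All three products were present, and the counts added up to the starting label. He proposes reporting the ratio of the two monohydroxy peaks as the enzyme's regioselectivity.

He should run a freshly stopped, protein-free sample immediately, then rerun portions of it after some hours, a day and a week at room temperature. The thing to watch is whether counts leave the dihydroxy peak and arrive in either monohydroxy peak. Expressing each peak as a fraction of total label, with recovery checked, corrects for evaporation and injection differences.

Any such transfer happens without enzyme. Dihydroxyarginine can shed a hydroxyl, and if it sheds the one installed first, the remaining compound looks like evidence that the enzyme started at the other nitrogen. Complete recovery of counts offers no protection, since the labeled carbon stays in the molecule throughout. Monday's ratio may partly reflect the weekend.

Little is known about the speed of this reversion or which isomer it favors, so he should compare the transfer he measures with the amounts in fresh samples. He can then take his ratio from early, promptly analyzed time points and confirm the order by supplying each monohydroxy compound as substrate.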